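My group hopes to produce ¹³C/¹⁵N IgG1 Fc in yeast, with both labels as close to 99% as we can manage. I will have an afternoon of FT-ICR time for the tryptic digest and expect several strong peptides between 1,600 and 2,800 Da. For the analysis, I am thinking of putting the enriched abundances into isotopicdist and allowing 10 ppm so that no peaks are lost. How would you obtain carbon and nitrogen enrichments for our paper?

Verify your simulated masses, then match at 1 ppm instead of 10. When pushed toward total enrichment, isotopicdist can itself be more than 5 ppm off for peptides, which is worse than a properly calibrated FT-ICR. A generous window hides that fault and discards the tiny centroid shifts that tell the two labels apart.

For each peptide, take the unlabeled monoisotopic mass and add 1.0033548 Da times its carbon count and 0.9970349 Da times its nitrogen count. A 100% simulation should have its lightest peak there. Next, compare your working-enrichment centroids with js-emass. At 2,000 Da, a difference of just 0.002 Da is 1 ppm. If either test is that far out, work in js-emass and give it the same 100% test.

Calibrate to 1 ppm, sweep both enrichments by 0.1 percentage point, and minimize root-mean-square intensity error for your biggest strong peptides, disregarding grid-edge minima.

Unevenly labeled Fc peptides from yeast give no single good fit even with js-emass. If yours behave that way, keep the tight tolerance and publish a range.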